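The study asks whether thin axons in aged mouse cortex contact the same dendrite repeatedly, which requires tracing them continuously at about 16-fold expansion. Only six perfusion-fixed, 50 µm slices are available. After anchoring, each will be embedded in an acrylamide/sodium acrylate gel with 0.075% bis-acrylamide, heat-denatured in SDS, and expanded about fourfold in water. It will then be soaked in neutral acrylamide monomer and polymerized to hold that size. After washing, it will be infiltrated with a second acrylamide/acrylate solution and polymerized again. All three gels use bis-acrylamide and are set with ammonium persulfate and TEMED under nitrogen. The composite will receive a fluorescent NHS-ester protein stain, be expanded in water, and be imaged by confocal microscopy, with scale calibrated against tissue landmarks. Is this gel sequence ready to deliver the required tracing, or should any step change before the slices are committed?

At 16-fold expansion, confocal resolution corresponds to roughly 15 to 20 nm laterally and several times that axially, which is adequate for most thin axons. A general protein stain suits dense tracing, and SDS denaturation should loosen the tissue enough for the first expansion. What the tracer follows, however, is an unbroken thread of stained protein. A tiny tear or a patch of uneven swelling can make an intact axon appear to end or join its neighbour. Landmark calibration gives the average scale and would miss such faults.

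The absence of a cleavable crosslinker is not necessarily fatal. The first gel stops swelling in water when its osmotic pressure balances its elasticity, and its long, sparsely linked chains can extend further if another charged network drives them. Keeping it intact also preserves the scaffold that holds the proteins. The neutral gel prevents shrinkage in the salty monomer solution, and nitrogen limits inhibition by oxygen.

Further stretching does depend on the networks being able to slide through one another. Bis-acrylamide has two vinyl groups, and some molecules react at only one end, leaving the other attached to the gel and still reactive. Washing removes free monomer but cannot remove these groups. Each later polymerization uses the same radical chemistry and can incorporate them, bonding the new network to the old. No step in the sequence prevents this.

Those extra bonds would restrict the final swelling and, wherever they were unevenly distributed, concentrate strain. The composite could look sound while its finest processes were distorted or broken. Because repeated contacts are recognized only by following one axon between them, each break could turn a repeated contact into two apparently unrelated ones, biasing the study towards a negative answer.

The chemical opportunity is clear, although the extent of damage is uncertain. With only six slices, the sequence should change to cap residual vinyl groups after the first and second polymerizations, for example with a small thiol followed by thorough washing. Expansion and axon continuity should be confirmed on expendable cortex first.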